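At 2 mM, the oxidant diamide merely delays a broth culture of Bacillus subtilis, yet a fifth of that can leave agar plates bare. Liquid cultures probably consume it together, while isolated cells face constant resupply. A screen sized around the broth dose inherits broth's advantage, and every later estimate of yield is wrong.

**Exercise**

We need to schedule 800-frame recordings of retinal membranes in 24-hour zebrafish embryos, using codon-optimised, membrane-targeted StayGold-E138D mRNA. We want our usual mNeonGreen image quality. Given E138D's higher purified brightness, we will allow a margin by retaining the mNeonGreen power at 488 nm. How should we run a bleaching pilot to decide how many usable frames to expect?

**Solution**

The pilot rests on a setting justified in a different kind of sample. Whatever was favourable there gets built into everything downstream. Purified protein is the broth here and the embryo is the plate, though the resemblance is one of logic only. At the planned power, the embryos will be too dim and will bleach misleadingly slowly. Raising the power later would invalidate the frame estimate.

Settle brightness first. In these embryos E138D gives about half of mNeonGreen's signal, for unknown reasons, so the margin still leaves power twofold short. Co-inject each green mRNA with equally tagged mScarlet3, about 40 pg each, and image about 20 embryos per construct. Divide the usual power by E138D's background-subtracted green/red ratio relative to mNeonGreen's.

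Then record triplicate bleaching series at several powers around that value, comparing proteins at matched initial signal. Even at doubled power E138D outlasts mNeonGreen, so provisionally expect about half the signal or more after 800 frames, and schedule from your own curves.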